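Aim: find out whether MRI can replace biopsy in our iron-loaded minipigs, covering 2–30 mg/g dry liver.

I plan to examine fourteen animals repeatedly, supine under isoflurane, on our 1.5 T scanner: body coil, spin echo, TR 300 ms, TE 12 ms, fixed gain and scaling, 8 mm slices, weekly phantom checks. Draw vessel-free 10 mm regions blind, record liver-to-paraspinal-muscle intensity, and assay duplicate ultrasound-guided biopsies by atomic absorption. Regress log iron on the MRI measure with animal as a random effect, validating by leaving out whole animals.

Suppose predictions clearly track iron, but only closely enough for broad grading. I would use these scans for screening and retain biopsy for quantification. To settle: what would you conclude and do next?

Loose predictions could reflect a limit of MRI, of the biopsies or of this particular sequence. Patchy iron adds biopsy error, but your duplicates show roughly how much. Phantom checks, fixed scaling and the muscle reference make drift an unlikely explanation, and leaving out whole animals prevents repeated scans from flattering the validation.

But what does the muscle reference cost you? A ratio cancels variation shared by both tissues while importing whatever varies in the denominator alone. With one scanner, one coil and fixed gain and scaling, there may be little to cancel. Muscle, meanwhile, has a long T1, so at TR 300 ms its signal is weak and sensitive to fat and region placement. A muscle reading 10% too high lowers the ratio by about 9% with no change in iron. The division itself could be turning a good liver measurement into broad grading, and your existing images can test that.

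I would conclude only that the ratio is imprecise. Next, regress log iron on mean liver intensity alone, using the phantom records to confirm stability. Keep the same random effect and whole-animal validation, and compare the two measures' prediction errors across 2–30 mg/g. Keep the muscle reference only if it lowers error, and retain biopsy until that comparison shows whether MRI is precise enough. A raw-signal calibration would apply only to this scanner and these settings.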